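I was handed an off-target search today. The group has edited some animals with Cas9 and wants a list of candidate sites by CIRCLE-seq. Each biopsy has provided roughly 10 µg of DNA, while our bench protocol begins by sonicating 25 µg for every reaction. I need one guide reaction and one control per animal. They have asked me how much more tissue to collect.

Possibly none. What I actually need is 250 ng of circles per reaction, and the 25 µg figure assumes 1% recovery after sonication. Fragmenting enzymatically can raise recovery severalfold, so I should try that first. I will digest about 4 µg of spare, EDTA-free DNA to an average of 300 bp, make circles as usual, and divide circle mass by input mass. The supporting evidence is thin, so my own pilot will decide. Dividing 500 ng by that recovery gives my requirement per animal. I will request tissue only if it exceeds our supply.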